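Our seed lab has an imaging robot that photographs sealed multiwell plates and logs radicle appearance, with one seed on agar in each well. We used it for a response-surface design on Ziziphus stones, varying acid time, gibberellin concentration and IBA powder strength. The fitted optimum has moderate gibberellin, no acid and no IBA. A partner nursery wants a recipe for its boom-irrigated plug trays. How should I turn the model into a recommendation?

Use the model to choose doses, and let a plug tray test decide which ingredients stay. A sealed well is effectively a tiny Petri dish, so your surface describes seed kept wet and in constant contact with the chemicals. Under irrigation, gibberellin alone can fail while a combination the optimizer rejected succeeds. Leaching from unscarified stones is a possible reason. The evidence is slim, and more plates cannot settle it.

Pick promising nonzero levels of acid and IBA by inspecting individual combinations, because a flat main effect can conceal opposing responses. Have the nursery sow roughly 70 stones apiece of an untreated control, each ingredient alone, acid with gibberellin, and the complete combination, using its regular mix and boom schedule.

Scarify before any hormone is applied, then neutralize, wash and dry. Follow with the gibberellin soak, drain and dry, and add the powder at the end so it is not rinsed off.

Record living seedlings per stone sown for a minimum of two months. For treatments shared by plates and trays, fit a binomial model with treatment, setting and their interaction. Recommend the best performer in trays.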